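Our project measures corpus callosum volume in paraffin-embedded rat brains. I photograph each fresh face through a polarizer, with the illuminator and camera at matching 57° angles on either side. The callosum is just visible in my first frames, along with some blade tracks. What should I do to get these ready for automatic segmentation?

Change the illumination before collecting more. Matching Brewster angles suppress buried tissue, but let blade tracks overwhelm anatomy. Leave the camera and s-passing polarizer untouched, and shift the illuminator upward a few degrees, pointing down at the block. Try several shifts on the same face, backing off if deeper structures appear. Save the position with the clearest callosum and negligible show-through, despite remaining tracks. Only then set segmentation thresholds, because the callosum may switch between lighter and darker than cortex. The benefit is unquantified, so validate your outlines against histology.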